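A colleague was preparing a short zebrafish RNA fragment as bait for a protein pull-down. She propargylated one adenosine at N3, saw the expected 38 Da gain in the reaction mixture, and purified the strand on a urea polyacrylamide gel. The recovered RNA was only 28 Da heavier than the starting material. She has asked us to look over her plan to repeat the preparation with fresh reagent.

Such spectra arise when water opens the N3-alkylated ring to a formamide (+56 Da), which then sheds its formyl group during gel workup, leaving an aminoimidazole at +28 Da. This inferred pathway runs essentially to completion for propargyl, but only partway for methyl or allyl. The alkyne survives, so her bait is probably fine, and a repeat would give the same mass. She should treat a little with biotin azide under copper-catalysed click conditions and keep the batch if its band shifts. Checking a digest at 260 nm could easily miss the product.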